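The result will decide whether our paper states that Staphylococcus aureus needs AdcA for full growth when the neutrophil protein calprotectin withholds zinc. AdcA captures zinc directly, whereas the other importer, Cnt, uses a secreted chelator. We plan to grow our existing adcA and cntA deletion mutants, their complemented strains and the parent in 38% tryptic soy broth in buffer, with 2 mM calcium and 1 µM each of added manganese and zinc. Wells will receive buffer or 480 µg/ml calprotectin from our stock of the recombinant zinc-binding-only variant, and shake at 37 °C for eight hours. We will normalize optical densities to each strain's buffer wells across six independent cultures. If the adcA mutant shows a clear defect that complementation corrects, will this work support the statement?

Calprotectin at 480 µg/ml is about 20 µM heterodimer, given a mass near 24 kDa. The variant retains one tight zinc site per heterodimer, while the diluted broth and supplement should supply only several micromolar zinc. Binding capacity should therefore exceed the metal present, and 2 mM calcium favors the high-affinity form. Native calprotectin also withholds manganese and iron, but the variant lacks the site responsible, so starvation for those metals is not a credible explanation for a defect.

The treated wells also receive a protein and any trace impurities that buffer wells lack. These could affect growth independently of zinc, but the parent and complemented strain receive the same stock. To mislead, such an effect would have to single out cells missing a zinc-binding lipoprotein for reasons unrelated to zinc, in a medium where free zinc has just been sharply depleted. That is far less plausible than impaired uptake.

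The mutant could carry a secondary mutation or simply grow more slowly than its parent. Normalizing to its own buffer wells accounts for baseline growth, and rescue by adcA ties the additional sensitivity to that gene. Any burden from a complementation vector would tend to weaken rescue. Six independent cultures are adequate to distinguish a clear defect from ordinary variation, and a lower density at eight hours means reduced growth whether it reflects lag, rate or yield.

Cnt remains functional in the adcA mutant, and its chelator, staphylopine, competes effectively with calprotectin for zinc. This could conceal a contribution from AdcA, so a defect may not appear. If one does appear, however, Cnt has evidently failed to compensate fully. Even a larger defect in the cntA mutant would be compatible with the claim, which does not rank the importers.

The claim does, however, name the neutrophil protein, so it matters whether Cnt would also fall short against that protein. The variant leaves manganese and iron available, greatly raising their abundance relative to free zinc. Staphylopine binds several metals, so they could hamper the mutant's remaining zinc supply. On the other hand, native protein binds twice as much zinc and might be the harsher test. These arguments point in opposite directions, and only experimental results can decide between them. The variant can produce an adcA defect that is absent with wild-type calprotectin. That knowledge rests on few conditions, and metal interference is its probable but unproven explanation.

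The planned work would therefore not justify the sentence, even with full complementation. Obtain wild-type calprotectin and test the same strains in the same medium, across doses giving no inhibition to strong inhibition of the parent. State that AdcA is needed only if the mutant shows a correctable defect there. The need for this test is clear, and the defect may well disappear.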